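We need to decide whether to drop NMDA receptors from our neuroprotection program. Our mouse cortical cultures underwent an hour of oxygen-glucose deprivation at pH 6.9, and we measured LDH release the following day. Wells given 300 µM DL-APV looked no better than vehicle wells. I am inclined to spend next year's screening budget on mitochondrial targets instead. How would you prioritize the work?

Postpone that decision, because you know only that DL-APV failed to protect. Its L-isomer boosts the acid-sensing channel ASIC1a near your assay pH, which might cancel the benefit of NMDA receptor blockade. That cancellation is plausible but unproven, so test the isomers separately.

Base the budget on four groups: vehicle, 50 µM D-APV, 100 ng/mL psalmotoxin-1 to inhibit ASIC1a, and both drugs together. Bring the finished media within 0.02 pH units of one another, and assay glutamate when deprivation ends.

The ASIC groups are essential even with the pure isomer. Glutamate also potentiates ASIC1a, and combined glutamate receptor blockade can raise its concentration severalfold during deprivation. Your samples will show whether D-APV alone raises it.

If D-APV protects by itself, keep the target. If it adds protection only when psalmotoxin-1 is present, an NMDA receptor contribution was probably masked, and combination treatment deserves attention. If it helps in neither comparison, and enough injury remains to reveal a benefit, you have much better grounds for moving on.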